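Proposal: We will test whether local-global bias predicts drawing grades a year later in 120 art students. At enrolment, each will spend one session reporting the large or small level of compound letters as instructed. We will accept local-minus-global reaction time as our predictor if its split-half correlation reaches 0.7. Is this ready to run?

Review: The quality check stays within one occasion, while the claim reaches beyond it. Whatever repeats have in common cannot show up as disagreement between them. Rabbits immunized together, for instance, cannot reveal that another cohort given the same vaccine may, for unknown reasons, make less potent antibodies.

Here both halves probably share the student's temporary state. Your score could pass, then predict little, and you would wrongly dismiss a link with drawing.

Instructed-level bias retests at only 0.3-0.4 after a week. Undirected figure matching can reach about 0.7, even for reaction time, though that evidence is thin. Please substitute 32 free-choice trials interleaved with 32 having one correct match, and pilot two sessions. Don't reject matching for a lower split-half, which at this length is too uncertain to cap retest reliability.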